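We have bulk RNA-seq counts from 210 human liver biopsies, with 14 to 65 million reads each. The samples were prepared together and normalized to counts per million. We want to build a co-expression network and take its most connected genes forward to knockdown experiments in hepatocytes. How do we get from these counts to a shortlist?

A hasty network could promote false hubs and miss real ones. Many genes do not track library size proportionally, even within one batch. With L as log library size, write log count = a + bL + biology. Scaling subtracts L, leaving slope b−1, so a pair's covariance gains (bA−1)(bB−1)Var(L), creating or hiding correlation.

Before ranking hubs, calculate each normalized gene's Spearman correlation with L, however clean the PCA looks. If far more than 5% exceed ±2/√n for n samples, regress each gene on L and connect the residuals. First check that L does not track biology, which regression would erase.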